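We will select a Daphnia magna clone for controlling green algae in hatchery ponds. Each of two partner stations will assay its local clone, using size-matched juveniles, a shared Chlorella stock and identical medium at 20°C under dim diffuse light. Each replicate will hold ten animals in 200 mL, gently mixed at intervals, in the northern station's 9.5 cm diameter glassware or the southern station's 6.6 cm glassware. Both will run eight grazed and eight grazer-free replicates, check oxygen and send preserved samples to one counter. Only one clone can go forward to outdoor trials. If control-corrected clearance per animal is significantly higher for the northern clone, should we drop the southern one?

What besides genotype could raise northern clearance? Body size, food, medium and temperature are matched. Oxygen is checked, and one counter removes a source of bias. The grazer-free vessels cover algal growth and much of the settling.

What about the glassware? Volume and animal density are equal, but depth is not. The northern vessel has a base of about 71 square centimeters, so 200 mL stands 2.8 cm deep. The southern base is about 34 square centimeters, giving 5.8 cm. One clone gets twice the floor and half the water column.

Could that alter feeding? I think so. Daphnia move vertically and respond to surfaces. Vessel shape changes how often they meet the bottom, walls and surface film. It also changes their access to cells that settle between mixings. Dim, diffuse light should limit crowding toward one side, but it leaves those differences intact. I cannot be sure of the size or direction of the effect. It could plausibly rival a difference between clones.

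Would the controls subtract it? No, because they contain no animals whose behavior could change. Would significance protect the decision? It would not. Every northern replicate shares one vessel shape and one station. Eight replicates could measure a glassware effect very precisely. A better southern grazer could even come out looking worse.

So I would not drop the southern clone on that result. The confounding is certain, although its practical weight is not. Exchange the clones and assay both side by side, after common rearing, in identical vessels filled to the same depth. Send the winner of that comparison to the ponds.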